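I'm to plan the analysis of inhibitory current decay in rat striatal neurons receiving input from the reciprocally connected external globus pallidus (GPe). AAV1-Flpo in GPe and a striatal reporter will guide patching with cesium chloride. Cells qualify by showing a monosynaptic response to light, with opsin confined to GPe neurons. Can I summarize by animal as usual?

A two-way connection lets a traveling label reach senders as well as receivers, so an average could mix populations. That requires fluorescence to be the evidence of input. AAV1 can mark mainly recipients here, but labs differ, and if I relied on the label I'd check its distribution against GPe terminals and a retrograde tracer.

My cells qualify by their recorded responses, though. Each demonstrably receives GPe input, however Flpo reached it, so I need no tracing cohorts. I'll fit the decay for each qualifying cell, average within each rat, and use rats as the replicates.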